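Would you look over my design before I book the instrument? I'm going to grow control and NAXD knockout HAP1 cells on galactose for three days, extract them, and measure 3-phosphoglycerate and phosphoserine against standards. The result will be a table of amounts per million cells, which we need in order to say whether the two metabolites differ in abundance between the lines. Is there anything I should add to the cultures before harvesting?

Adding a tracer by reflex could give you amounts from cells that had just been fed a new sugar. A brief labeled-glucose pulse is useful when you compare synthesis by labeling in these galactose-grown cells, where glutamine labels 3-phosphoglycerate only weakly. Your table reports abundance, so precursor labeling has no bearing on it. Harvest directly from the galactose medium, wash with warm 100 mM HEPES, and extract with 4:1 methanol/water at −20 °C. Quantify by ion chromatography–MS and normalize to cell number as planned.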